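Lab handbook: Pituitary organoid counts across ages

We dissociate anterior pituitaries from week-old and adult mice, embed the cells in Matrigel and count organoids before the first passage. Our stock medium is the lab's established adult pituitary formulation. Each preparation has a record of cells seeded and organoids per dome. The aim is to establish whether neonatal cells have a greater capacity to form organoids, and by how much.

1. Make a reduced medium: supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at our usual doses. Omit FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. This matters most, because complete adult medium suppresses neonatal outgrowth and can hide a difference of tens of times.
2. Split every preparation between reduced and complete medium, so that medium effects can be separated from preparation differences. Seed 10,000 cells per dome from at least three independent preparations per age. Feed and count on one schedule.
3. Compare ages within each medium, chiefly the reduced one. Test the age-by-medium interaction, accounting for shared preparations.
4. Check that neonatal yield rises and adult yield holds, since an adult decline would inflate the ratio. The recipe rests on limited evidence, so if this fails, omit factors singly and retest the needed ones together.
5. Report organoids per seeded cell and organoids ÷ (cells seeded × starting SOX2-positive fraction), because neonatal suspensions are richer in stem cells.
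6. Confirm identity by staining. Organoids should express SOX2 and lack pituitary hormones.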